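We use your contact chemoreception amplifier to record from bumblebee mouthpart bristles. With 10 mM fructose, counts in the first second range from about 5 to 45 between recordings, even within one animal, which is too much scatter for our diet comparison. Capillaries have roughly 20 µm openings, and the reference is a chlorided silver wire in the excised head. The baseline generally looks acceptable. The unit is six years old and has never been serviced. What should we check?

Check first for evaporation at the capillary tip, which can concentrate fructose within seconds. Expel and blot a drop immediately before every contact, keeping the delay constant.

Then stimulate one bristle five times, three minutes apart, covering only its tip. If counts tighten, the scatter came from evaporation, adaptation or differences between bristles. Keep that routine, use the same identified bristles and average per bee. For galeal A-type bristles, use the three nearest the tip, checking each with water. The next three tend to fire more to water, adding spikes you can't reliably sort out or subtract.

If counts still vary, inspect the traces. Changing spike heights suggest poor contact, so rechloride the reference and keep the head moist. Also check that your detector catches spikes within bursts and excludes the contact artefact.

The amplifier's age is unlikely to matter. If scatter persists, feed in a repeated millivolt test signal, and contact us about servicing if the output varies.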